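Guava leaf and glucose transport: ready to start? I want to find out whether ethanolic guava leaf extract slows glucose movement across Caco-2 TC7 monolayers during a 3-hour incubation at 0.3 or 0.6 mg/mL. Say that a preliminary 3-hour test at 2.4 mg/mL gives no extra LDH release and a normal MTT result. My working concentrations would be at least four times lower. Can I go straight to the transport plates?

Best answer: Test 0.3 and 0.6 mg/mL first. An ethanolic extract can make these cells leak at a fraction of a seemingly harmless dose, with MTT still high, and that would confound glucose transport. Guava may or may not do so.

Read 3-hour LDH across twofold dilutions from 2.4 to 0.0375 mg/mL, including equal-ethanol vehicle and lysis controls. Check precipitation through absorbance lost on spinning cell-free mixtures. Spike lysate with each dilution, and use dye exclusion if the signal falls relative to vehicle. Starting at the bottom, accept doses until one exceeds 10% release, then reject it and everything above.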